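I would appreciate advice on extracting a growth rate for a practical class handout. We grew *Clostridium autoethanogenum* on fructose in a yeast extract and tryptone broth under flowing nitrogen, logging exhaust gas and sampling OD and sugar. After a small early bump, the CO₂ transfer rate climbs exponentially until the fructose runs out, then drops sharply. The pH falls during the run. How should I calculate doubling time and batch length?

Fit a straight line to the natural logarithm of blank-corrected OD against time, using the interval covered by the main exponential rise in CO₂ transfer. Its slope is the specific growth rate, µ, and doubling time is ln(2)/µ. Leave out the lag and the early bump, which may reflect growth on the complex ingredients. Fit each culture separately, inspect the residuals for curvature, and then average the estimates.

With acetogens in such broths, I would hesitate if the gas rate flattened for hours while fructose remained. That can mean iron or another trace nutrient has run out, making the organism seem slower than it is. Your rate keeps accelerating until the sugar is gone, which is the pattern of ordinary carbon exhaustion. There is no reason here to screen supplements or investigate the falling pH.

Measure batch length from inoculation to the sharp drop, and take final OD from the first sample after it. State the medium, temperature and inoculum size in the handout so that the class can reproduce the timing.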